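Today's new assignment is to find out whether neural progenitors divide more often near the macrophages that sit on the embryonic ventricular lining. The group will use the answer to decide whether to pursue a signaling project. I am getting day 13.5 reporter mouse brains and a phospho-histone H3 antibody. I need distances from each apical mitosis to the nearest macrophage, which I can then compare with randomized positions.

Most people would reach for cryosections, trusting the slide to hold everything still. But these macrophages have no tissue around them, so they detach and resettle, and my distances would partly describe the processing. Randomizing cannot restore their original positions.

I need them anchored first. I'll embed the closed brain, take vibratome slices around 500 µm, and encase each in agarose again, with minimal handling, before any antibody touches it. The evidence for this is modest, so I'll confirm that reporter cells keep their coordinates through staining before measuring any distances.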